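A stripe assay is meant to reveal which embryonic neurons respond to a guidance protein painted in bands. A dose that repels one population can leave another evenly scattered, probably because it triggers too little signalling. With fivefold more protein, the seemingly indifferent cells gather on the bands.

A plaque test asks whether a bacterium's CRISPR defence stops phage. An intact defence scores impressively, but a weakened one can show no protection while still rejecting plasmids. Repeated rounds of infection probably hide its partial activity.

The mechanisms differ, but in both cases success with one responder lends false authority to another's negative result.

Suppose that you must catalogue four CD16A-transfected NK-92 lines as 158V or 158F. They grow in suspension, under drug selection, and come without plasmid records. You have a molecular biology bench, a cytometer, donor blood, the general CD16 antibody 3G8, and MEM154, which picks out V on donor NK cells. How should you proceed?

The tempting test earned its reputation on different cells, and a fainter responder could fall beneath its reach.

| Role | Stripes | Plaques | CD16A |
|---|---|---|---|
| Reassuring case | Repelled neurons | Intact defence | V donor |
| Overlooked case | Scattered neurons | Weakened defence | V transfectant |
| False verdict | Unresponsive | Inactive | F |

MEM154 can stain V-expressing NK-92 weakly despite a clear 3G8 peak, probably because transfectants have much less receptor than primary NK cells. Weak staining cannot identify F, however well the donors separate.

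For the remedy, follow the bacterial example and change assays, since the likely shortage is on the cell and not in the antibody tube. Use 3G8 to show surface expression. Assign the variant by sequencing amplified cDNA across residues 48 and 158, alongside parental cells and a reaction lacking reverse transcriptase. Meanwhile, catalogue each expressing line as "CD16A-positive by 3G8; residue 158 undetermined".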